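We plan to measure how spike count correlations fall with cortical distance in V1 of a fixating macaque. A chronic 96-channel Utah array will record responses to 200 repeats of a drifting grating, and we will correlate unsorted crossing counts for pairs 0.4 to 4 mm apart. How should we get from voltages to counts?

Each voltage is nearby spikes plus background, and a threshold responds to their sum. Shared background could therefore trigger several electrodes together. That is a likely explanation for a known effect: on these arrays, many unwhitened crossings coincide within ±0.5 ms, and correlations are broadly elevated.

Write the background covariance as C = EΛEᵀ. Uncorrelated background requires WCWᵀ = I, which W = EΛ^(−1/2)Eᵀ satisfies. This whitening largely eliminates the coincidences while retaining most channels' rates and waveforms. We therefore multiply the filtered continuous voltages by W, and only then threshold and count.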